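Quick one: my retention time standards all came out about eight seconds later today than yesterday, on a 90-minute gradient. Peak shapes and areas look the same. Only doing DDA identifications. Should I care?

No, carry on. Eight seconds on a 90-minute gradient is normal day-to-day variation, and with unchanged peak shapes and areas it won't affect DDA identifications. Match between runs will also align a shift that small.

I'd only investigate if the drift keeps growing towards a minute or so, or the pressure or peak shapes change. In that case, check for a small leak, then the column temperature and the age of your solvents.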